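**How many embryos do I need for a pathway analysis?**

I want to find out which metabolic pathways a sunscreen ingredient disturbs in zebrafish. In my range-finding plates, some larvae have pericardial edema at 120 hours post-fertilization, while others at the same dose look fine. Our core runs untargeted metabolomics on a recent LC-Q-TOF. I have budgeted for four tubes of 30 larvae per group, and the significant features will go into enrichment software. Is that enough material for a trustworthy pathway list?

**Best answer**

You probably need fewer fish and more tubes. Put one scored larva in each. On a sensitive Q-TOF, one larva this age can give as many filtered features as ten. Your swollen larvae may also differ metabolically from their normal-looking neighbors, so enrichment on tubes of 30 could describe an average that fits neither.

1. Results vary between labs, so first run tubes of one, two and ten larvae. Compare filtered counts, precision and the metabolites your pathways require. Pool only if singles clearly fall short.
2. Pick about three concentrations giving 1–20% lethality, watching also for severe effects such as failed hatching.
3. Expose about 16 embryos per concentration in separate wells, with same-clutch vehicle controls. Score and freeze each survivor, then analyze 8–12 per condition, both normal and abnormal.
4. Freeze-dry, bead-mill in 500 µL of 80% isopropanol and centrifuge. Inject 20 µL for reversed-phase and 4 µL for HILIC, in both polarities.
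5. Pool spare controls into a reference diluted to one larva equivalent. Give each batch blanks, about five reference aliquots and a 50–200% dilution series.
6. Keep features with a reference median at least 2.5 times the blank median, a positive dilution slope with R² above 0.64, reference RSD below 60%, and detection in at least 80% of dilution and biological samples. You may lose over 90%.
7. Divide intensities by the batch's reference median, then by the same-clutch control median.

Before enrichment, label a PCA plot by phenotype. If edema dominates the first components, look for treatment in later ones. Count increased and decreased features at each dose too. If increases dwindle while decreases climb alongside severe delay, suspect general toxicity and build your list from a lower dose. Even then, a pathway could either cause the edema or respond to it.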